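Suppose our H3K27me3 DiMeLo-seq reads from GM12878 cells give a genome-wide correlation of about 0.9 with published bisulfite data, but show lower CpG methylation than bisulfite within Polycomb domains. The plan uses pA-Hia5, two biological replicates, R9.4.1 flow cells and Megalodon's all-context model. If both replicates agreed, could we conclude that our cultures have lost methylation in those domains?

Best answer: Your validation would average over the whole genome, while your claim would concern the portion that you chemically altered. Where an introduced mark changes the signal used to read a native one, a classifier can make local mistakes, probably because the altered signal is strange to it. The unaltered majority keeps the overall score high, and replicates repeat the mistakes.

In your design, the antibody directs 6mA into precisely the domains where the discrepancy would appear. Whether the resulting errors run high or low isn't known, so a drop would prove neither an artefact nor a real loss. You could end up reporting a calling problem as epigenetic drift.

Megalodon's all-context model is much less accurate for CpGs on R9.4.1 reads that carry 6mA. Hidden Markov model callers keep their accuracy, so take the CpG calls from Nanopolish or nanoHiMe. Treat a log-likelihood ratio of at least 1.5 as methylated and one of −1.5 or below as unmethylated, and exclude anything between. Score 6mA in a separate pass, using windows near 50 bp. Then recalculate the correlation and mean signed difference against bisulfite, inside and outside the domains. A real loss should survive the change of caller, and should also appear in bisulfite data from your own cultures.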